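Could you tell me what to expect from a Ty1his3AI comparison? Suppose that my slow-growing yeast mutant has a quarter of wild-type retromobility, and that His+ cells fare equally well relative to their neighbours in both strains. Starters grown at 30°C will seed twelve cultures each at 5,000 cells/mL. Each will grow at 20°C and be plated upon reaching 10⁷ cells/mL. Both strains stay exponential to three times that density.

You might fear that the slow mutant gets fewer generations in which to transpose, but your fixed starting and final densities give both strains about eleven.

Counting marked cells after growth does raise the question of whether they have been outcompeted. His+ frequency falls during regrowth, probably because Ty1 activity is a burden, and apparent rates can be about sixfold lower in early stationary phase. Those distortions need extra divisions or a late harvest. Your cultures go straight onto plates while still well within exponential growth, which is where this assay works best.

Expect an apparent rate near a quarter of wild type, within sampling error. Plate on histidine-free and rich media as planned, and run your usual fluctuation analysis.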